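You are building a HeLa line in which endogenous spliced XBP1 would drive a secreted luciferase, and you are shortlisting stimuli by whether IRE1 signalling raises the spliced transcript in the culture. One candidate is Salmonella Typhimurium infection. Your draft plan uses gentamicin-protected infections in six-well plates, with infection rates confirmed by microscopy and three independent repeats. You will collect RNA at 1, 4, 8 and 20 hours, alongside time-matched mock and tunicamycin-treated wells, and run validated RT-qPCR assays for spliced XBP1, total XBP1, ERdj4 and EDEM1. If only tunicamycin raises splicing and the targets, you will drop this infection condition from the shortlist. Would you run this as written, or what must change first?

The main quantity for us is the share of cells that respond. If 20 percent are infected and each raises spliced XBP1 tenfold, the whole well rises nearly threefold, which validated qPCR with three repeats should readily detect. If only 5 percent are infected and each doubles it, we see essentially nothing. That dilution would matter if we were claiming that Salmonella never activates IRE1. But secreted luciferase also pools output across the culture, so bulk RNA averages over the same cells as our intended reporter, and microscopy will tell us whether the infection worked.

Timing could hide a pulse, since spliced transcript turns over within hours while luciferase accumulates in the medium. Still, 1, 4, 8 and 20 hours cover entry, vacuole maturation and intracellular replication. A substantial response between the last two harvests would probably leave ERdj4 or EDEM1 elevated afterwards. One brief enough to escape every measurement would make an unattractive stimulus anyway.

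We should have ample material, because a six-well culture yields micrograms of RNA and the assays need only a fraction of that. Even a hundred bacteria contribute less RNA than their host cell, and normalising to host transcripts handles the dilution. Time-matched mocks account for medium exhaustion and increasing confluence, while total XBP1 separates greater expression from greater splicing. Tunicamycin is probably much stronger than infection, but its job is to show that these cells and assays can report the pathway, which it does.

We would run this as written. If infection is confirmed and only tunicamycin raises splicing and the targets, we can drop this infection condition with good confidence that it would be a poor stimulus for the culture-level reporter.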